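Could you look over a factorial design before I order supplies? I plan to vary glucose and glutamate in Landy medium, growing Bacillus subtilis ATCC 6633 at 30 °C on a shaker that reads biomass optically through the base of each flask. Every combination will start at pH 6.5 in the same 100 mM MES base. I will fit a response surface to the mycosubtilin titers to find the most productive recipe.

The MES reagent inhibits this strain's mycosubtilin production, even when pH is held steady. In ordinary Landy flasks at your starting pH, it leaves about a sixth of the titer obtainable with equimolar MOPS. Because every run shares that base, neither your model nor the optical readings would expose the loss, and you would be optimizing suppressed cultures.

The size of the gap may shift as you change nutrients, but MOPS is the better starting point. Remove MES, add 100 mM MOPS (20.9 g/L free acid), and start every combination at pH 6.5.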